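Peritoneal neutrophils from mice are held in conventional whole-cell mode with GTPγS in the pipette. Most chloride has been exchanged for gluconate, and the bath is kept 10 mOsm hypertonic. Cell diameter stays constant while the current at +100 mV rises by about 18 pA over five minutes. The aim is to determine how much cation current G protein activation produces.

Measure the rise with 100 µM NPPB continuously in the bath. The reason follows from the currents that add together:

ΔI = ΔI(cation) + ΔI(proton) + ΔI(leak) + ΔI(anion).

A stable seal cancels the leak term, and 100 µM free zinc suppresses the proton term. At strongly positive voltage, the last term scales roughly as follows:

I(anion) ∝ active channels × permeability × external anion concentration × unblocked fraction.

Hypertonicity is meant to eliminate the first factor, but dialysis activates LRRC8A channels at constant volume. Keeping internal ionic strength near 150 mM only limits this. Gluconate is meant to eliminate the second, but retains about a sixth of chloride's permeability. Tens of picoamperes in chloride could thus leave around ten, comparable to this signal.

Perforated patch would remove the first factor but cannot deliver GTPγS. That leaves the unblocked fraction, hence NPPB, once shown to spare the cation current.

This estimate is rough, so test it by restoring bath chloride with free divalents unchanged and junction potentials corrected. Extra outward current reveals channels still unblocked.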